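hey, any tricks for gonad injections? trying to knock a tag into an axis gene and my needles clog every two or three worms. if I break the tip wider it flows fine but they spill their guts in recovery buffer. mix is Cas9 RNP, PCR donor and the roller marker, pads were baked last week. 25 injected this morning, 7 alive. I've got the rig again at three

My bet is particles in the mix, so keep the tip fine and clean up the mix. Spin it at top speed for 10 to 15 minutes, move the top portion to a fresh tube, and load several needles from that. If it's cloudy, Cas9 may be precipitating. Remake it, incubating Cas9 with guide for 15 minutes at 37°C before adding DNA. Good final concentrations are 250 ng/µl Cas9, 25 ng/µl donor and 40 ng/µl roller. Spin the DNA stocks too, since beads and column fines carry over.

Before mounting worms, pulse a needle into oil twenty times. If it clogs there, it's the mix. If it only clogs after worms, suspect bacteria or tissue. Let them crawl on an unseeded plate first, and hit clear after each one.

The bursting is most likely from the wide tip, though drying makes it worse. Week-old pads are fine, but breathe on them if worms shrivel quickly. Mount one young adult at a time, enter at a shallow angle, stop once the gonad fills, and get it into recovery buffer within a couple of minutes.

If it still clogs at three, swap needles rather than breaking them wider, and settle for one good arm per worm. Plate this morning's seven singly, since they could still give you the edit.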